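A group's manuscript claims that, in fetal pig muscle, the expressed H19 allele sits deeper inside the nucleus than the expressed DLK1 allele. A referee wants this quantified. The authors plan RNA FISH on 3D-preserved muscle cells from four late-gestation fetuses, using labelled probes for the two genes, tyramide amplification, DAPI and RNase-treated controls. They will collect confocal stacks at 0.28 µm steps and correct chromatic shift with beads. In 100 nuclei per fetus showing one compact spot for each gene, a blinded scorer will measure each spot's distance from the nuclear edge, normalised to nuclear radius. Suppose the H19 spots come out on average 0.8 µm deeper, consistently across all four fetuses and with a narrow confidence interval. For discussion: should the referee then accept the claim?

Most of the obvious objections are covered. Bead correction addresses chromatic displacement, blinding limits scorer bias, and agreement across four fetuses shows that the result does not depend on one animal. Axial resolution is poorer than the 0.28 µm step suggests, but spot centres can be located well enough to detect a mean difference of 0.8 µm. Measuring both genes in the same nucleus largely controls for nuclear size and shape. Tyramide enlarges signals, although roughly symmetrical spreading should not move their centres much. Both genes are imprinted, so selecting nuclei with one spot each is also reasonable.

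The measurement would thus establish that one RNA signal lies deeper than the other. The claim, however, concerns alleles, and nothing in the design locates either gene. It rests on each spot marking its transcription site. That is often true of a single bright nuclear focus, but the probes are not described as specific for nascent transcripts, and H19 produces a very abundant, stable RNA in fetal muscle. A local accumulation of released RNA, or cytoplasmic RNA in a fold of the nuclear envelope, could be amplified into a compact spot away from the locus. Amplification also removes much of the intensity information that would help distinguish such a spot from a transcription site.

The planned controls cannot separate these possibilities. RNase would abolish either signal, and a single spot is consistent with monoallelic expression without proving its origin. A displacement arising from the normal handling of H19 RNA would recur in every fetus, so a narrow confidence interval offers no protection. There is no evidence that such displacement occurs here, but an offset of less than a micrometre could account for the whole effect.

The referee should therefore withhold acceptance until the authors perform DNA FISH for both loci on a subset of the imaged nuclei and register it to the RNA images. If each RNA spot coincides with one copy of its gene and those copies retain the depth difference, the claim should be accepted. It may well prove correct, but the RNA spots alone support it only provisionally.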